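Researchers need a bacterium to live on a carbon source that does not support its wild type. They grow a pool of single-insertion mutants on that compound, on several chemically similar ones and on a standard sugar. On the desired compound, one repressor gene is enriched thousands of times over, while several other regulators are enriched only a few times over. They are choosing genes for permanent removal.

**Does the leading score promise a vigorous strain?**

No. Enrichment is relative, and most competitors were standing still. A mutant can dominate while growing badly because a second repressor still restricts part of its pathway. Single insertions cannot reveal the effect of lifting both restrictions.

**Which of the lesser hits deserves attention?**

Start with all regulators whose normalized log2 enrichment exceeds 1 and whose t-score exceeds 4. Look for strong enrichment on a similar compound without enrichment on the sugar. Then check for neighboring catabolic genes whose mutants decline where the regulator's mutants rise. Pick the candidate whose likely targets complete the steps released by the leader.

**Should the double deletion wait for results from the singles?**

No. Removing the partner alone may produce no growth, so waiting invites its wrongful rejection. Construct both in-frame singles and the double together. Compare their lag, rate and final density with the wild type in replicate, on the target and similar compounds. The approach needs an existing, repressed pathway and rests on limited evidence, so keep the double only if it outperforms both singles.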